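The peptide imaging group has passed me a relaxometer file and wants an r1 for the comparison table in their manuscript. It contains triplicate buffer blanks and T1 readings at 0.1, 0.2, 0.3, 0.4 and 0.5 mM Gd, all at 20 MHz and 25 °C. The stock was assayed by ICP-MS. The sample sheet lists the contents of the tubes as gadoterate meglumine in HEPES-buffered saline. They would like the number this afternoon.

I will fit 1/T1 against the assayed Gd concentration and report the slope as r1. The model is 1/T1 = 1/T1(buffer) + r1 × c, with times in seconds and concentrations in mM.

The narrow range made me pause, given whose file this is. A chelate attached to a peptide can self-associate through that peptide, tumble more slowly and gain relaxivity as concentration rises. For such a compound, I would want about two decades of concentration and an r1 from each tube before trusting one number.

These tubes hold gadoterate, though. It is a small, very hydrophilic chelate with no peptide attached, and it does not meaningfully self-associate in saline at these levels. The reason for a wider series is missing, so five concentrations will do.

I will make my ordinary checks that the residuals show no pipetting slip and that the intercept agrees with the blanks. Then I will send the slope in mM⁻¹ s⁻¹ with its standard error, stating the buffer, frequency and temperature. They can have it today.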